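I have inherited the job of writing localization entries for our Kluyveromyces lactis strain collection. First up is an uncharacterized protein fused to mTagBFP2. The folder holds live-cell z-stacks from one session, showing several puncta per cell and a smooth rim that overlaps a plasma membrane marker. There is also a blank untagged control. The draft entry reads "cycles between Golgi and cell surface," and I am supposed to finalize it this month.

What supports the surface half of that entry? I have one fluorophore on one day. In S. cerevisiae, mTagBFP2 puts many internal proteins at the plasma membrane, and does so erratically. That is one laboratory's qualitative observation, and I don't know whether it extends to K. lactis. Still, such a rim would overlap the marker and be missing from untagged cells, so nothing in this folder rules it out.

My first task is a GFP fusion, matched for promoter, linker, terminus and copy number. I'll image it beside the blue strain on three different days and tally the proportion of cells with rims each time. Recurring green rims would support a surface pool. Rims seen only in blue go down as a probable tag artifact. I could include an unrelated blue fusion, but a clean result there wouldn't clear mine.

The puncta are a separate question, so I'll compare them with markers for the Golgi and other punctate organelles, using about 30 cells in each of three replicates.

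Today I'm deleting "cycles" and writing "rim observed, possibly caused by the tag."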